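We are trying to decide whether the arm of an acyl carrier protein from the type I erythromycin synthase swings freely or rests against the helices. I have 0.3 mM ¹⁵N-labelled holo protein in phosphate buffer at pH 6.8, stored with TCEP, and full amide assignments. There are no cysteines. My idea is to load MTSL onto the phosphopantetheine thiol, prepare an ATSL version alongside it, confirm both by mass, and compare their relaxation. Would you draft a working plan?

A difference in relaxation measures proximity to the electron only when the two samples explore the same conformations. Correct masses cannot establish that. On a mobile arm, the modest change from MTSL to ATSL can hinder motion and yield two slowly interconverting forms, splitting the very peaks with the largest enhancements. One member of a pair holds only about half the intensity, so ratios based on it give overlong distances. Support for this is limited, and your protein may differ, but I would replace the ATSL sample with your MTSL sample after ascorbate reduction, which adds just one hydrogen atom.

1. Take an HSQC of the holo protein, then remove the TCEP completely. Both it and DTT strip off the label.
2. React with a tenfold excess of MTSL at 20 °C for 16 hours. Clean up by size exclusion and check the mass.
3. Acquire everything you need from the radical now. For amide proton R₂, try delays around 0, 8, 16 and 24 ms and tune them to the decay.
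4. Add a fivefold excess of ascorbic acid to that tube. For 500 µL at 0.3 mM, this is 3.75 µL of 200 mM stock. Allow two hours at 25 °C.
5. Check the pH again, make sure the missing peaks are back and no longer growing, and rerun the experiments.
6. Count peaks against holo and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). Expect small shifts, up to around 0.1 ppm, and discard any reference showing doubling. A blank ZZ-exchange experiment would not clear it, since exchange slower than about half a second can escape detection.
7. Obtain Γ₂ = R₂(paramagnetic) − R₂(reduced).

Broadening within about 12 Å of the attachment serine is compatible with free swinging, and a vanished peak means only a transient visit within roughly 10 Å. If the pattern suggests docking, label the arm's two amides by co-expression with a phosphopantetheinyl transferase and compare their ¹⁵N relaxation with holo, because backbone shifts say little about arm mobility.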